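Finding the signalling protein Wnt3a mostly in large assemblies, one might conclude that it seldom binds its serum carrier, afamin. But the serum's routine heat treatment reduces that complex, probably by damaging the carrier. In general, a heated mixture can misrepresent the original because its components tolerate heat unequally.

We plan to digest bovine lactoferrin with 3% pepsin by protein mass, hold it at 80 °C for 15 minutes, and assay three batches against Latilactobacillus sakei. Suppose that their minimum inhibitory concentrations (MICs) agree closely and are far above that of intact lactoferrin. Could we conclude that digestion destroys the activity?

That would assign to the biology something that a preparatory heating step could explain. The digest corresponds to the serum, and its active fragments to afamin. Their loss would raise every batch's MIC, and pepsin would take the blame.

The conclusion would be unsafe, because heat-stopped lactoferrin digests can be around twentyfold weaker than pH-stopped ones. Lactoferricin is a heat-stable fragment, but the activity may rest on others. Unlike afamin, these are unidentified and can't be added back, so avoid the heat.

1. Split fresh digests, heating one half of each.
2. Take the other to a steady pH 8.0 with 1 M NaOH, then match pH and salt.
3. Suspect heat damage if heated MICs are repeatedly at least fourfold higher.
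4. Judge digestion by comparing the unheated half with intact lactoferrin.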